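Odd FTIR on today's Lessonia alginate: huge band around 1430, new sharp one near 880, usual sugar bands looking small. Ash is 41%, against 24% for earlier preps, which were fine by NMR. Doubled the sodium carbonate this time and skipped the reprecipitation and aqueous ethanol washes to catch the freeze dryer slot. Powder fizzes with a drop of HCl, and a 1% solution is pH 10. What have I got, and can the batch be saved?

You have sodium alginate mixed with leftover sodium carbonate, which explains both bands, the fizz and the pH. The ash suggests roughly 20 to 25% carbonate by weight. It should be recoverable, but treat it soon because alkali slowly shortens the chains.

1. Dissolve it at 1% in cold water and slowly stir in dilute HCl until the pH holds at 6.5 to 7, allowing room for foam.
2. Precipitate with two to three volumes of ethanol.
3. Wash three times with 70% ethanol to remove salt, then with 96%, and dry. Dialysis and freeze-drying also work for small amounts.

Look for no fizz, loss of the sharp 880 band and ash near 24%. Recalculate the yield, and compare viscosity with an earlier prep if molecular weight matters.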